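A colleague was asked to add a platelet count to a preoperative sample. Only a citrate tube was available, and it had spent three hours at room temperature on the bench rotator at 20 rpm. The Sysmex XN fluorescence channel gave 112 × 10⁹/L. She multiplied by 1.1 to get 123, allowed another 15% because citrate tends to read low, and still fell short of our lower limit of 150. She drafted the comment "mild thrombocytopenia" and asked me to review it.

Results like this arise when platelets clump in the tube while it waits, so that the analyzer no longer counts them individually. Citrate loses roughly 15% in three hours standing still, and even gentle continuous rotation doubles that to about 30%. Neither fluorescence counting nor the dilution factor recovers those platelets. Her allowance was therefore about half of what this tube needs. I would redo the assessment as follows.

1. Establish the anticoagulant, delay, agitation and counting mode. Here the three hours of rotation matter most. With impedance counting, the expected loss would be nearer a third.
2. Correct for dilution once. Her 112 × 1.1 = 123 is right.
3. Estimate the fresh count as corrected count / (1 − fractional loss). This gives 123 / 0.70, or about 175 × 10⁹/L, which is probably normal. Even fresh citrate can read about a tenth below EDTA, so the circulating count may be higher.
4. Report the measured, dilution-corrected 123 with its handling history, and label the estimate as approximate. Individuals vary widely, so replace the diagnostic comment with a request for a repeat.
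5. Confirm on a fresh sample analyzed promptly. A smear reported as negative would not settle the matter, because a rule requiring five platelets per clump misses smaller aggregates.

The repeat should be in EDTA, whose counts barely change on a rotator, unless EDTA causes clumping in this patient. In that case, count citrate immediately, or use magnesium sulfate if a wait is unavoidable. Keep either tube upright and still, inverting only at collection and just before analysis, since rotated magnesium sulfate loses about as much as citrate by three hours.

These allowances rest on limited evidence and may not hold for other analyzers, speeds or temperatures, or for people with EDTA-dependent clumping. We can check ours by following paired rotated and still tubes from a fresh baseline.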